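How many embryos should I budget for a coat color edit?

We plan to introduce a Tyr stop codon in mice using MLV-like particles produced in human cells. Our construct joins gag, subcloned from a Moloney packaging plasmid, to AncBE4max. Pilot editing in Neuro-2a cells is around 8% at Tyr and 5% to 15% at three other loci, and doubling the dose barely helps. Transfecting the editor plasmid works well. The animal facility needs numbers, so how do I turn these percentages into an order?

Hold the order until you have tested one change to the construct, or you may budget animals around an avoidably weak preparation. Your gag retains its viral codons, which can limit production of the editor fused to it. Transfecting the editor alone bypasses this, and adding more underloaded particles may achieve little.

Have that Gag segment synthesized with human codons to suit the producer cells, preserving its protein sequence. Keep everything else, including the helper. Prepare old and new particles together, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask. Compare Cas9-to-p30 ratios by ELISA, run dose curves, and compare each locus at an equal dose. About twice the cargo is a reasonable hope, although evidence is limited and editing gains vary by site.

Then pilot the better formulation in embryos, where editing may remain low even after recoding. Divide the founders you need by the fraction of embryos usefully edited and by your facility's survival-to-birth fraction. Cell line percentages cannot supply either number.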